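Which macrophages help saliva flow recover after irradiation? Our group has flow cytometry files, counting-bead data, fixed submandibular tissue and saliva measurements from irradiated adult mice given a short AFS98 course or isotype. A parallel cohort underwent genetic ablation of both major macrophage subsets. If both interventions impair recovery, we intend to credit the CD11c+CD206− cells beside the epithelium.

That inference requires the antibody to have left CD206+ cells in place. If both interventions remove both subsets, a shared defect cannot distinguish them.

After treatment, total macrophages equal A × a + B × b, where A and B are control counts and a and b are retained fractions. When A dominates, the total says little about b. The CD206+ percentage also misleads, since it rises whenever b exceeds a, even if both are small.

Obtain b directly by dividing absolute CD206+ cells per treated gland by the irradiated isotype value. Calculate a likewise for CD11c+ cells. Then confirm both in sections stained for F4/80 and CD163, because extraction can distort counts.

You must check this yourself. Both subsets need CSF1R developmentally, and brief blockade markedly depletes CD11c+ cells, but CD206+ outcomes range between labs from relative sparing to marked loss, for untested reasons.

If a is low and b stays high, a shared defect implicates CD11c+ cells, although surviving CD206+ cells may contribute or be transcriptionally altered. If both are low, attribute the defect only to macrophages collectively.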